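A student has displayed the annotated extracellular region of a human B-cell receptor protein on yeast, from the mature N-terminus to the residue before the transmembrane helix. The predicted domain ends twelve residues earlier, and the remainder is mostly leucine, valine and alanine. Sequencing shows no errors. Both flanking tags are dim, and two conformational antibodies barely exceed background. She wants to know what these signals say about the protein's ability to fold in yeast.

Each tag signal scales with the number of surface molecules, N. Antibody signal scales with N times the folded fraction, f. An exposed hydrophobic tail, like a retained signal peptide, probably traps whole fusions inside cells, lowering N and every signal together. Her data therefore cannot convict the fold. She should remove the twelve residues, provided no needed epitope is lost, and compare three inductions. Dividing untrimmed by trimmed geometric means gives relative N from the tags, and the antibody ratio divided by the C-terminal tag ratio approximates relative f. Weak binding despite restored display would then suggest instability.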